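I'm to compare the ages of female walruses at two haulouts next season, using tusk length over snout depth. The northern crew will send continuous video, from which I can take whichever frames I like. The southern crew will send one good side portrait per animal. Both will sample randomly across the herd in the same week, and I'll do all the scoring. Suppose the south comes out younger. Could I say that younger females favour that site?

Differences between scorers would be the obvious objection, but there will only be me. What does differ is how many chances I get to see each object lying flat to the camera. Any slant out of the picture plane takes something off its apparent length. Given many views, I can watch it lengthen and shorten and find the least slanted. Given one, I probably can't even tell that it is slanted.

That means my northern tusks should be near their full length, while more of the southern ones will read short. Two identical herds could give me a younger south, and I'd be crediting the walruses with a preference that came from our cameras.

So I couldn't say it on this design. Single portraits skew ages young, however good the profile seems. I'll ask the southern crew for video too, about 40 seconds each side of the selection frame, and at both sites I'll compare frames and measure where the tusk is most nearly perpendicular to the line of sight. For a subsample I'll also score the first acceptable frame, then tabulate the proportion reclassified and the mean signed change for each starting class, with bootstrap intervals.

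If they can't film, I'll use first acceptable frames in the north to bring the methods closer, collapse both datasets to 0–2, 3–5 and 6+ years, and write that both probably understate age.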